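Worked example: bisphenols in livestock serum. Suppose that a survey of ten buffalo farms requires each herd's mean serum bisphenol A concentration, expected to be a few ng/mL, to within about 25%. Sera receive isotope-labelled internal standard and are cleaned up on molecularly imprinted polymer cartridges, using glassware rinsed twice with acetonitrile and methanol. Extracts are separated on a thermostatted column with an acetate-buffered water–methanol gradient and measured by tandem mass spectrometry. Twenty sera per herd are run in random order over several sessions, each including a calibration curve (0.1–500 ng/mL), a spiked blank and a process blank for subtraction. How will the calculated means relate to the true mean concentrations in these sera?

What the instrument gives me is the ratio of native to labelled BPA ions at a particular retention time and mass transition. Could a new solvent batch, analyst or room temperature shift that ratio? These can change recovery or ionisation, but both forms change together, so even a 30% extraction loss largely cancels. The column is thermostatted, each session has its own calibration, and random order spreads residual drift across herds. I would roughly expect a few percent to remain, far short of 25%.

If the sera contained no BPA, I might still see a peak from solvents, labware or the cartridges. The process blank would show it too, and subtraction would leave values near zero. To spoil a mean of 3 ng/mL, the background would have to differ consistently between sera and blanks by about 0.75 ng/mL, which is unlikely with rinsed glassware and identical processing. Serum components are also unlikely to mimic that much BPA after selective clean-up, chromatography and tandem MS.

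Could some BPA be hidden? Its glucuronide and sulfate have different masses and, without hydrolysis, are not counted. That would matter for total BPA exposure, but the stated quantity is BPA itself.

I expect the calculated herd means to track the true means in these sera, with errors of roughly 10% and comfortably within the required 25%. I would report them as unconjugated BPA.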